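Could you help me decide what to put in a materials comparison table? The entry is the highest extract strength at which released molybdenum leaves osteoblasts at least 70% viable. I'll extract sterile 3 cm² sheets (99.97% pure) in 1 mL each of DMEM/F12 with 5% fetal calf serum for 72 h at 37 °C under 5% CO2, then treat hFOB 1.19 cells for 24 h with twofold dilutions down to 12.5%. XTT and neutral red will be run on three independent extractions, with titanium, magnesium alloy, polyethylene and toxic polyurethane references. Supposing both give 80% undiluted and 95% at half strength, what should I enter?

My first question is whether the small loss of viability would come from molybdenum itself, because its corrosion to molybdate releases about two protons per atom. At a rough corrosion rate of 10 µm per year, 3 cm² would release about 0.25 mg in 72 hours, giving 2 to 3 mM molybdate and about 5 mM acid. DMEM/F12 contains roughly 14 to 29 mM bicarbonate, depending on formulation, and the CO2 produced can escape, so I would expect a fall of only 0.1 to 0.2 pH units. Serious acidification would need several times more corrosion. Any acid injury would also lower viability, so it would not explain away a pass.

I also wonder whether dissolved metal could inflate the XTT signal. However, molybdate is already fully oxidized and should not reduce the dye, and neutral red gives the same answer through lysosomal uptake. Both assays would have to overread by more than ten percentage points to hide a failure, which seems unlikely.

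Provided the references behave as expected, I would enter "100% (undiluted extract, highest strength tested)", with 80% viability by both XTT and neutral red. I would footnote the 95% viability at half strength and the conditions: 3 cm²/mL, 72 h extraction in DMEM/F12 with 5% serum, and 24 h exposure of hFOB 1.19 cells.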